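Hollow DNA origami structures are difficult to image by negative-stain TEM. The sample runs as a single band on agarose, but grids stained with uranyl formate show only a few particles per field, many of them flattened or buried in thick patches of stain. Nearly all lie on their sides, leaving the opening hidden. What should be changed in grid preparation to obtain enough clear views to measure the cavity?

Start with a fresh glow discharge, since sparse particles and thick stain patches together suggest poorly wetting carbon. Try 15 to 25 mA for 30 to 45 seconds and use the grids within 20 minutes. The drop should spread readily.

Adsorb 5 µL of 5 to 10 nM origami in buffer containing 10 to 20 mM magnesium for three to five minutes. If the stain is now even but particles remain scarce, concentrate the sample or adsorb for longer. Use fresh, filtered 2% uranyl formate with 25 mM NaOH, touching one drop briefly and staining on a second for 30 seconds. Skip water washes, which can destabilise origami, and blot from the edge to leave a thin film.

Flattening comes mainly from drying, so image where the stain is just deep enough to support the walls. Side views reflect the shape's preferred contact with carbon. To change that, compare a grid treated with 0.01% polylysine, and collect tilts to 50 or 60 degrees. Stain-filled cavities can often be measured from the side, although flattening inflates their width.

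If end views remain rare, use cryo-EM, typically at a few hundred nanomolar on holey grids or less on thin carbon. It is also the better choice for accurate, undistorted dimensions.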